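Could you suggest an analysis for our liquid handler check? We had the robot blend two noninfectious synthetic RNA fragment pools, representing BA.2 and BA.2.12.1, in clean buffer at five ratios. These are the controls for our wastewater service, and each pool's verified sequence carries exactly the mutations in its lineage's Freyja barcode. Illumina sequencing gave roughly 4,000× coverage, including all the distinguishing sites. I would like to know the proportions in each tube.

Use Freyja as you normally would. Parent and descendant estimates become biased when the sampled genomes depart from their barcodes, especially by sharing a neighbor's mutations. Community wastewater often contains such genomes, which is the reason to fit individual haplotypes from a tree there. Your tubes hold only two verified sequences, and both match their barcodes, so the standard model already describes them.

Trim any primers, call allele frequencies and demix each tube. Then plot the estimates, with bootstrap intervals, against the ratios you programmed into the robot.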